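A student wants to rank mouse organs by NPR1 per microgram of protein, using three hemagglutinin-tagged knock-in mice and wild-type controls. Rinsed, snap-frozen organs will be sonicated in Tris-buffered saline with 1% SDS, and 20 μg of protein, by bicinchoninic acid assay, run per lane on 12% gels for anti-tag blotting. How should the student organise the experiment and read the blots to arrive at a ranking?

If your student ended up with the wrong order despite clean wild-type lanes and three agreeing mice, I would look first at the 20 μg. An organ-specific assay error would repeat in every animal, and the wild types only test antibody specificity. The bicinchoninic acid assay tolerates 1% SDS, but it responds to protein composition, lipids and reducing substances such as adrenal catecholamines and ascorbate. For most rinsed organs, I would expect errors of roughly 10 to 30%, with adrenal gland and fat the likeliest to be worse. That could swap close neighbours, but is unlikely to reverse severalfold differences, and a total protein stain will expose a large error.

The other unseen step is transfer, since a receptor of about 125 kDa leaves a 12% gel slowly. A loss shared by all lanes leaves the order intact, so this matters mainly if organs are compared across separate blots without a common reference.

The plan should therefore give a sound ranking. Have the student clear the lysates, avoid any fat layer and assay them against standards in the same buffer before adding reducing agent. Run each mouse's organs together, varying the lane order, with matching wild-type organs processed and exposed identically. Include a dilution series of one pooled positive lysate on each blot, and image a total protein stain before probing. Actin and GAPDH vary too much among organs to serve as loading controls.

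Then quantify the tag-specific band, including any glycosylation doublet, within the linear range. Subtract the matching wild-type signal, normalise to whole-lane protein and express the result relative to the pooled reference. Rank organs by their means across the three mice, treating differences below roughly 1.5-fold or inconsistent orders as ties, and reporting organs indistinguishable from wild type as below detection.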